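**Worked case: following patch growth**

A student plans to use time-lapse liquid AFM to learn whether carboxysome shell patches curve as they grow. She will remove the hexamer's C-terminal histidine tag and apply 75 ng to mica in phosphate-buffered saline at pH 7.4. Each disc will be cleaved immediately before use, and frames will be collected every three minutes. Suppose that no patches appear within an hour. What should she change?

Dirty mica is the first explanation most people would offer, but a freshly exposed surface makes it unlikely.

The difficulty is that one surface has two duties: it must capture a delicate assembly and also let it change shape. These can conflict. If every subunit is held tightly as it arrives, the weak forces between neighbours may be unable to lift an edge.

Mica is negatively charged, and the untagged hexamer may have little affinity for it. The student could supply magnesium and increase the protein severalfold, but sheets obtained that way can be flat even when the protein is capable of curving. Direct adhesion is the probable reason, although the effects of tag, magnesium and loading have not been separated. Her series would then suggest, perhaps wrongly, that patches remain planar at every size.

She should instead repeat the experiment with the tag and its whole linker in place. This short cationic extension is thought to suspend the sheet just above the mica. Because histidines gain charge as the pH falls, she should use phosphate at pH 6.5, still without divalent cations. Her 75 ng is a suitable load, and a blank field calls first for pH 6.0 or slightly more protein. Once tethered islands appear, she should measure width and rim rise frame by frame, without averaging, using the surrounding bare mica as zero.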